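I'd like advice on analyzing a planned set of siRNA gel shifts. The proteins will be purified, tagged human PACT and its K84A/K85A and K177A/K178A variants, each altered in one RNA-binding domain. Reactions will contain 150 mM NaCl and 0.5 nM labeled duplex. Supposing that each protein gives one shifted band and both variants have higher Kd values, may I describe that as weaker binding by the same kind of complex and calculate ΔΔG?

Yes. The case in which that reasoning fails is human TRBP, where the equivalent substitutions produce slower, larger complexes that grow with protein concentration. Those need gel filtration before their Kd values can be interpreted. You are using PACT, and under your conditions these two variants keep the complex size and mobility of wild type. You can follow the standard analysis.

1. Make a dilution series of each protein that spans its binding transition, going up to 1,300 nM, and include a lane without protein. Hold the probe at 0.5 nM and let all reactions equilibrate at one temperature.

2. Run the variants next to wild type on native gels, and image without saturating the detector.

3. Subtract background, then calculate the fraction bound in each lane as shifted signal divided by the sum of shifted and free signals.

4. Fit all three proteins with the same binding model and the same convention for protein concentration. If the transition lies close to the probe concentration, account for depletion of free protein. If a curve remains far from saturation, give a lower limit for its Kd.

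5. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. At 25 °C, RT is 0.592 kcal/mol, so a fivefold increase would correspond to about 0.95 kcal/mol and a tenfold increase to about 1.4 kcal/mol.

6. Repeat with independent dilution series, and use the spread of the resulting ΔΔG values to estimate uncertainty.

In the figure legend, call the band the PACT–siRNA complex rather than a 1:1 complex, since it appears to contain a dimer. That does no harm to your calculation, which requires only that mutant and wild type match. Report the higher Kd values as weaker binding by the same kind of complex, with ΔΔG as the cost of each pair of substitutions.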